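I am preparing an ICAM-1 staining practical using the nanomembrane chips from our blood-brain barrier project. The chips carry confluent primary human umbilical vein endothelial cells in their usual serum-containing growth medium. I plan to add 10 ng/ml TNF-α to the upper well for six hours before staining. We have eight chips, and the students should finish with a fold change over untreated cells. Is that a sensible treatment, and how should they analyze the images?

Yes, go ahead with 10 ng/ml. Doses in that range are a concern when stem-cell-derived EECM-BMEC-like brain endothelium receives TNF-α, IL-1β and IFN-γ together overnight without serum. Those cultures can shed cells at 50 to 100 pg/ml each and need titrating from about 1 pg/ml. Your chips carry umbilical vein cells in ordinary medium, for which a short exposure to TNF-α alone at your dose is a well-established stimulus. Sharing hardware with the brain project is no reason to adopt its doses.

Treat four chips and give the other four vehicle in the same medium on the same day. After your normal look at the cultures, stain them together for ICAM-1 and nuclei. Choose an exposure that does not saturate the treated samples, and keep it fixed while imaging matching positions on every chip.

Have the students subtract background, average the fields within each chip, and divide each chip's value by the mean of the vehicle chips. They should count chips as replicates and read an increase as endothelial activation.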